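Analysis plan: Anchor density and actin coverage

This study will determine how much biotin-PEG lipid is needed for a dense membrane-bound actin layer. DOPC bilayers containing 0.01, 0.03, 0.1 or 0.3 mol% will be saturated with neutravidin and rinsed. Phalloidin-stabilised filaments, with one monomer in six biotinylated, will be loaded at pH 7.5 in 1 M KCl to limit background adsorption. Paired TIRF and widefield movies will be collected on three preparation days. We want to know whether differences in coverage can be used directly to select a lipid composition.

Keep the 1 M loading buffer and compare coverage directly across lipid compositions. High salt would undermine this comparison on avidin, where it screens the positive charge that draws actin to the surface and can leave even a well-coated membrane almost bare. These bilayers carry neutravidin, which does not depend on that attraction and captures filaments at both low and high salt. The standard analysis therefore applies.

1. Load every chamber by the same rule. Use a cut tip to supply a fixed actin concentration between 10 and 100 nM, wait ten minutes, and repeat until density is steady. Record the number of additions, expecting roughly two to five.
2. Pass five to ten chamber volumes of loading buffer through each chamber. Transfer to imaging buffer and verify that the filaments remain.
3. Process a biotin-blocked chamber alongside each composition, giving it the same actin additions. This provides the usual estimate of attachment that does not involve biotin.
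4. Record fields at preset positions with fixed illumination and exposure. Exclude only those with membrane defects or tangled deposits, and report the exclusions.
5. Subtract background and apply one segmentation rule throughout. Calculate coverage as the area occupied by stationary filaments in TIRF divided by the area analysed. Use widefield to identify dots that belong to waving filaments, and tally these separately.
6. Average the fields within each chamber and subtract the coverage of its blocked partner. Treat preparation days as the replicates, since fields from one bilayer are not independent.
7. Plot raw and corrected coverage against biotin-PEG lipid content, showing each day's values. Select the lowest content that consistently reaches the plateau with little binding in its control. If coverage is still rising at 0.3 mol%, report that no plateau was reached.

Provided the bilayers are intact and coverage rises with biotin content, sparse layers at the low end can be attributed to a shortage of anchors.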